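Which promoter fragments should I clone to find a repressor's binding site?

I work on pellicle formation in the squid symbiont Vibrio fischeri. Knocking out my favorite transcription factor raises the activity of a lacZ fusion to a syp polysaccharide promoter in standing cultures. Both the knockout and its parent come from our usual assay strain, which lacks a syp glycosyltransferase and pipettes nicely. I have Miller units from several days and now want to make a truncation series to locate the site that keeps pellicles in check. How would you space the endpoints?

Before cloning any fragments, measure the full-length fusion with and without your regulator in cells that still have the glycosyltransferase. Blocking polysaccharide synthesis can change how that pathway's promoter responds to a regulator, so the deletion need not cancel just because both strains carry it. You could end up mapping a response that barely exists in a pellicle.

Grow the two intact strains alongside your current two, all standing. Homogenize whole cultures and check that duplicate aliquots agree. If lumps remain, lyse thoroughly and normalize all four to total protein. Calculate the fold change and absolute difference for each pair, then test the regulator-by-background interaction by two-way ANOVA on log activity.

If the intact pair shows clear repression, go ahead with truncations. If only your assay strain does, remake the mutants to exclude stray mutations. Should the pattern hold, call it background dependent and examine other matrix components, such as cellulose, to explain the pellicles. Evidence for this kind of interaction is narrow, so your effect may well survive the check.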